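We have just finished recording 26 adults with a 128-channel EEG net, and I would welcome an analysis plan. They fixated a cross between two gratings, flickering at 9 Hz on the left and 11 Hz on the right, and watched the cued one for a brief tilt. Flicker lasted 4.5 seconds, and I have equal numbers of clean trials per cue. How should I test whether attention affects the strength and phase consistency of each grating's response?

Above all, test the attention contrast over the entire scalp. Each grating's response will probably peak over the opposite hemisphere, but the change with attention can appear over the hemisphere on the same side. Picking the strongest channels could leave you with a false negative. Pooling cues before picking does not solve this, because it still presumes that the effect lies where the response is largest.

1. Drop the first 0.5 seconds. Detrend and Fourier transform the remaining four seconds, which hold whole cycles of both tags.

2. From the single-trial complex coefficients F, calculate evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, for every channel, tag and condition.

3. Make attended minus unattended maps for each person and measure. At 9 Hz this is cue-left minus cue-right, and at 11 Hz it is the reverse.

4. Give each channel roughly seven neighbours, making sure that links cross the midline.

5. Run a cluster-based permutation test on all channels. Threshold paired t-values at p < .05 and total the connected values of like sign. Randomly flip the signs of people's complete maps at least 1,000 times, storing the greatest absolute total each time. A single test requires exceeding the 95th percentile in absolute value. For your four tests, Bonferroni correction raises this to the 98.75th.

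6. If you compare measures, convert power to amplitude and calculate (attended − unattended)/(attended + unattended) from cluster averages. Define each person's channels from the other 25 to avoid inflating this index.

Ipsilateral effects rest on little evidence, and you may find ordinary contralateral gain. View the attended, unattended and difference maps together to see whether the difference follows the response. Inspect adjacent frequency bins too, since your tags overlap spontaneous alpha, which is stronger ipsilateral to the attended side. A driven effect should peak narrowly at the tag. Do not interpret clusters as exact borders or cortical sources.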